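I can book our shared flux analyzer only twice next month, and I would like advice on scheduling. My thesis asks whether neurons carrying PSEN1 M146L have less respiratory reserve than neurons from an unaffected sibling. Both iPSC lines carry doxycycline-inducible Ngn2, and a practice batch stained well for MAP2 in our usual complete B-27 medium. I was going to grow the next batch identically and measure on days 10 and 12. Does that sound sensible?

Switch both lines to 2% B-27 minus antioxidants on day 5, and base your main comparison on those wells. The complete supplement probably cushions mutant neurons, so their spare capacity can look normal. Then move your bookings to days 12 and 20. A shortfall can show by day 12 when miR-9/9* and miR-124 are co-induced, but your Ngn2-only cells may need until day 20, so an early negative settles nothing. This effect has not held in every lab, so test it by leaving some wells of each line on your usual medium.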